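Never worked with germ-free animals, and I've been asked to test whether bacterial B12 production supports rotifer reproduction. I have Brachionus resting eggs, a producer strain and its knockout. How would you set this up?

I'd hatch disinfected eggs and compare four treatments: no bacteria, producer, knockout, and knockout plus B12 at about 1 µg/L. If the knockout supports fewer offspring and B12 restores them, you have good evidence. Add a B12-only group to see whether the vitamin is sufficient.

Practise getting sterile hatchlings first. Try around 0.1 to 0.5% sodium hypochlorite for one to five minutes on small egg batches, rinse well, and hatch under light at 25°C in sterile water of the right salinity. Work in a flow hood and choose the gentlest treatment that leaves no growth in broth or on agar after a week. Confirm by DNA staining and microscopy.

Food is the main trap, because it must be sterile and lack B12. Use axenic Chlorella grown without the vitamin, or washed, killed baker's yeast if you can't get clean algae. Commercial rotifer feeds and standard f/2 medium usually contain B12.

Grow both strains in B12-free medium containing cobalt, adding methionine to both if the knockout needs it. Wash twice and add about 10^6 cells/mL. Start with five rotifers in 2 mL, six wells per treatment, count animals and eggs daily for a week, and repeat with three hatches. Plate the water to check that both strains persist equally.

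If all groups reproduce similarly, transfer offspring into fresh treatments, since maternal B12 can hide deficiency for a few generations.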